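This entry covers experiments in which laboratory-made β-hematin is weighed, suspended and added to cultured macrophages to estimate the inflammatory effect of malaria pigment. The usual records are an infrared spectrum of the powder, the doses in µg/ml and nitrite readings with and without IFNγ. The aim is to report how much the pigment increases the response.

1. Stir, add acid dropwise, then anneal unstirred at 70°C. Loose control yields clumped nanocrystals, which roughly triple IFNγ-induced nitric oxide where an equal mass of parasite-sized crystals doubles it. These magnitudes reflect one mouse line.
2. Check every batch for sharp diffraction peaks and uniform 0.8–1.0 µm crystals by electron microscopy, because infrared bands appear at any size. Remake failures.
3. Run natural pigment alongside at equal heme before claiming bias either way. It can be more stimulatory than acid-precipitated hemozoin, although the evidence is thin and lacks crystal sizes.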